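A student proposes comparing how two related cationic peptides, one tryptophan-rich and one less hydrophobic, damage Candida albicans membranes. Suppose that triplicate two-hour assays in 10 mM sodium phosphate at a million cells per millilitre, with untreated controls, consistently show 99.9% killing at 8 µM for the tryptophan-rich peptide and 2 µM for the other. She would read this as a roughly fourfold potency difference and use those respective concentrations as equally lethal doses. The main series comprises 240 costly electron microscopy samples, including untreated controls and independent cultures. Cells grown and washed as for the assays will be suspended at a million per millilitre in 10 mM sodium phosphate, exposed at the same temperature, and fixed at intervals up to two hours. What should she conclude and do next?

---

My first question is whether these concentrations mean what she thinks. At a million cells per millilitre, 2 µM supplies about a billion peptide molecules per cell, and 8 µM about five billion. A yeast plasma membrane holds a few hundred million lipids, and the anionic wall offers further binding sites. The cells could therefore take up an appreciable share, and the tryptophan-rich peptide might also lose more to aggregation or surfaces. The fourfold gap need not reflect activity per molecule at the membrane.

But does that hurt her comparison? Depletion would matter if she packed the cells more densely for microscopy, and she is keeping the density the same. Salt would weaken electrostatic binding, perhaps unequally, but the buffer is also unchanged, as are growth, washing and temperature. Whatever reduces the free peptide in the killing assay should act similarly in the main series. Pelleting after fixation cannot alter the dose the cells received.

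Could 99.9% simply be the detection floor? It leaves about a thousand survivors per millilitre, or a hundred colonies from 100 µL, which is readily countable. Consistent triplicates also make chance a poor explanation. The spacing of the tested doses limits the precision of the ratio, but she only claims roughly fourfold.

Then there is speed. One peptide might kill in five minutes and the other over an hour, so equal killing at two hours need not mean equal killing throughout. That would undermine a single early snapshot. She is fixing at intervals across the whole exposure, however, so a difference in when damage appears is one of the things she will observe. Untreated controls cover preparation artefacts and two hours in dilute buffer, while independent cultures cover biological variation.

None of these objections gives me a reason to delay, and I am fairly confident her reading is sound. She should conclude that the less hydrophobic peptide is roughly four times as potent under these conditions, and run the microscopy series as planned, using 8 µM and 2 µM as doses of equal two-hour lethality.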